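Anyone enriching DNA by subtractive hybridization might suppose that longer annealing is always better. A long first step does remove shared sequences more thoroughly. However, it also depletes the single strands that must pair in the second step, and no amplifiable library may form. Maximizing one measure of progress can thus sacrifice the finished product.

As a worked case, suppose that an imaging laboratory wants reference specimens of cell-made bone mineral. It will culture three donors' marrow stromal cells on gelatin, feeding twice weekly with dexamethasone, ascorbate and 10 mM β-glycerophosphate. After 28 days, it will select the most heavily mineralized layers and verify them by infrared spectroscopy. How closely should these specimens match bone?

The plan applies a strong drive and then rewards sheer quantity. Where quality peaks at moderate drive, such selection favours the samples that have overshot furthest. Phosphate supply corresponds to annealing time, and bone-like mineral to the usable library. The heaviest layers may match bone worst, building nonspecific precipitate into the reference standard.

The resemblance is only one of pattern. Hybridization stalls for lack of strands and can be rescued by concentrating them, whereas these cultures need a smaller, steadier supply. Phosphate release from β-glycerophosphate differs between donors and accelerates with differentiation, while free phosphate drops at every feed and itself shifts osteoblast markers.

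Replace it with 3 mM sodium phosphate, diluted 1:100 from a 0.3 M stock at pH 7.4. Because laboratories report differing outcomes, run both media initially. Extract sister wells in 1 M hydrochloric acid, then measure calcium with o-cresolphthalein complexone and phosphate with malachite green. Reject batches with molar ratios well below 1.63 as probable precipitate, which infrared spectra can fail to reveal.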